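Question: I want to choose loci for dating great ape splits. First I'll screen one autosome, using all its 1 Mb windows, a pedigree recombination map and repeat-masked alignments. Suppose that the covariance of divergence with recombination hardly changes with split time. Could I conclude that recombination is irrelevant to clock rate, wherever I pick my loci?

Best answer: A flat aggregate can contain parts that are far from flat, because other parts dilute or offset them. In trypanosomes, local peaks in polyadenylated antisense RNA almost vanish from broader libraries, probably beneath unchanged transcripts.

Your screen merges the interior with highly recombining, faster-diverging ends. Their positive contribution could cancel a negative interior trend, leaving you to treat slow loci as average ones.

Removing the ends can reveal a negative covariance that deepens with split time, even when the total is positive. Labs have had mixed results, so test your chromosome. Locate any terminal upturn in divergence, rerun the middle half, and vary the boundary. If the interior covariance consistently declines, allow clock rates to differ with both position and recombination.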